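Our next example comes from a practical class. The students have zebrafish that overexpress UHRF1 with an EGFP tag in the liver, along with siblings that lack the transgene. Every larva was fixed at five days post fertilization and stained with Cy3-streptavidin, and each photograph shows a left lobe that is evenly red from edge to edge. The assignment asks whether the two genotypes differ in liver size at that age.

The usual approach is to draw around the red signal in every animal, and its weakness is that the liver itself supplies the biotin being detected. Let these transgenics grow to day seven and their livers stop staining, probably because hepatocyte functions are lost, while their siblings stay bright. You would mistake missing signal for missing tissue. For a time course, you would therefore check that green and red areas agree on day five, then follow transgenics in green and siblings in red.

Now, when were our larvae fixed? They were all fixed on day five, before that loss, and their lobes are fully stained. What would have happened two days later has no bearing on these photographs.

So go ahead and use red for everyone. Hide the genotypes, trace each left lobe without including yolk or gut, and estimate the difference between group means with a confidence interval. Call your measurement projected left-lobe area, and keep your conclusion to the age you actually sampled.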